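One extra phosphate can hide a whole class of molecules. To identify peptides crosslinked to RNA, you tell the software which RNA remnants to expect. List only those with one phosphate per nucleotide, and you can miss the commonest, which has two, possibly from breakdown of larger remnants.

Now picture a protein band vanishing from an antibody blot after an enzyme removes its sugars. The protein is still there, but the enzyme has changed an amino acid in the binding site, which possibly spoils recognition. Each detector answers a narrower question than we meant to ask.

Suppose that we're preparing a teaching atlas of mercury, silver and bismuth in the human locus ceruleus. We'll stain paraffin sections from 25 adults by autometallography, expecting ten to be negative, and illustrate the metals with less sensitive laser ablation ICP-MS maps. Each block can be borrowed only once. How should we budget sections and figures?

You might allot those ten a single blank panel, but that trusts a selective detector's silence, and unrecognised forms are silent too. Like the list and the antibody, our stain has a restricted repertoire, namely reactive inorganic deposits. The atlas would omit everything else.

Expect five or more of those ten to show metal by ablation, most often silver. That's a rough guide from little evidence, and chemical form is the probable explanation. Ablation misses some stained cases too, so neither method can choose for the other. Cut adjacent sections for both from every block, and leave room for all four outcomes. Cut spares as well, because before captioning grains as silver, you must show that potassium cyanide pretreatment, safely handled, removes them.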